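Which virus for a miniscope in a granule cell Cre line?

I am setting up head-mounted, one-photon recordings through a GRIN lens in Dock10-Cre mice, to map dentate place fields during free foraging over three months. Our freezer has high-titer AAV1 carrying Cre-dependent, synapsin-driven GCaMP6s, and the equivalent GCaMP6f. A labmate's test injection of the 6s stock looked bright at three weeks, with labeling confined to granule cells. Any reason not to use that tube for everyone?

Yes, it could give your mice epilepsy, so take the 6f tube. Heavily expressed slow indicators make granule cells more excitable, and these cells control how much excitation enters the hippocampus. Expression in them alone is enough for generalized seizures, so neither Cre restriction nor the synapsin promoter protects you. The fast indicator seldom has this effect, which justifies detecting fewer small events.

A good picture at three weeks tells you little. Trouble usually concentrates around weeks 6–8 and then largely fades, so even a final check could look fine.

Try several dilutions in lens-implanted animals for the whole three months, alongside GFP mice, and adopt the lowest that yields usable cells. Collect one to two days of EEG, EMG and video weekly. Calculate 19–23 Hz power in 5-second windows advanced by 2 seconds, then inspect anything more than 2–3 standard deviations above baseline. Keep seizing animals out of the pooled maps and report them separately.

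Few data support these comparisons, so monitor even with 6f.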